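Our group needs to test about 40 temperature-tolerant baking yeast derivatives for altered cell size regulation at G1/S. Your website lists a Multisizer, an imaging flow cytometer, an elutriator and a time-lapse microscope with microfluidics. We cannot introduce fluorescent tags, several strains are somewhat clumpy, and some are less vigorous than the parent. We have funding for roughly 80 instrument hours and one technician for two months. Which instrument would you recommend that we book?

Book the imaging flow cytometer for the screen, and save about half your hours for time-lapse confirmation. Brightfield images let you exclude clumps and score buds without tags. You can then estimate the size at which half the cells have budded, a useful proxy for size at G1/S.

1. Spend about 5 hours on a pilot with the parent and your clumpiest and weakest strains. Try brief sonication, adding 10 to 20 mM EDTA for flocculation, and check automated bud calls against a few hundred images by eye.

2. Allow 30 hours to screen three independent cultures per strain on different days, including the parent every session. Keep cells in log phase overnight at one temperature, harvest below about 5 million per mL, and concentrate them before loading. Aim for 10,000 usable cells each.

3. Fit budded fraction against cell body size, excluding the bud. Measure doubling times separately and plot budding size against them, because slow growth alone can shift size. Strains that fall off that trend are your best candidates. Check their ploidy with a DNA stain, since it varies in baking yeast and strongly affects size.

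4. Use 35 hours to film the best four to six strains beside the parent, imaging every 3 to 5 minutes for about 8 hours. Ask for a device that holds several strains at once. Compare minutes from birth to budding in daughters born the same size. Moderately slow growth barely changes this time but makes cells bud smaller, so budding size could misclassify your weaker strains. Check that this holds in your background by also filming the parent on a carbon source that slows it to their growth rate.

That leaves 10 hours for repeats. Reserve about three weeks of your technician's time for analysis.

The Multisizer would be the faster screen if sonication gives clean single cells, but it cannot distinguish clumps from large cells. Elutriation is too laborious for 40 strains. If a strain remains mostly clumped, send it straight to the microscope, because its few single cells may be unrepresentative.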